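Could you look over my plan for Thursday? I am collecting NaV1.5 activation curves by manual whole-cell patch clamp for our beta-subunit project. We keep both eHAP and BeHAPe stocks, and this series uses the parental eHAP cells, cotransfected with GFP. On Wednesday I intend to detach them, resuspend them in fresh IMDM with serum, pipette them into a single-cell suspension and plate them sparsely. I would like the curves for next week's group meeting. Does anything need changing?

A hasty answer would postpone your recordings by over a week to solve a problem your cells do not have. It is the BeHAPe knockout that blebs and seals poorly after fresh medium or shear, and so needs conditioned medium, a 10 µm mesh and short bath times. You are using parental eHAP, which does not show that blebbing. Go ahead on Wednesday with fresh medium and ordinary trituration. On Thursday, choose smooth, isolated green cells and apply your normal checks on seal quality, access resistance and compensation.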